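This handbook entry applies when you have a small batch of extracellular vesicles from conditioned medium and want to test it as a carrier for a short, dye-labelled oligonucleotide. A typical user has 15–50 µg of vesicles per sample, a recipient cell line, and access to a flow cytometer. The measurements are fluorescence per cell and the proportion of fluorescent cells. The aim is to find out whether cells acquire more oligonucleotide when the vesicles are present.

**Do not ultracentrifuge a small prep after loading unless you have verified recovery.** Although pelleting seems the natural way to discard unloaded oligo, one run can leave next to no vesicle-associated signal and produce a false negative.

1. Prepare 15–50 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM or Opti-MEM. Concentrated oligo loads better, and these media need no removal.
2. Snap-freeze in liquid nitrogen, store for 10 minutes at −80 °C, thaw at 25 °C, and agitate for 10 minutes at 700 rpm. Complete three cycles to load the cargo.
3. Pipette the complete, unwashed reaction onto about 100,000 cells, in 250 µL total. This avoids cleanup losses. Use vesicle-depleted serum to limit competing vesicles.
4. Treat reference wells with identical oligo input and buffer, omitting vesicles. Concentration equals input divided by well volume, or 4 µM. The bulk of the oligo probably stays free, so this control is what makes the result interpretable.
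5. Include untreated cells to define background and lipofected cells to confirm detection.
6. Allow 4 hours, then wash the cells and acquire data. Doubling the time generally gains little.
7. Calculate vesicle-dependent signal = fluorescence with loaded vesicles − fluorescence with free oligo. Report percent positive too. Delivery may be modest, so titrate the vesicles when the gap is narrow. A gap proves neither encapsulation nor cytosolic entry.
8. Verify loading by binding a duplicate prep to 4 µm aldehyde/sulfate latex beads and washing at low speed. Oligo alone must leave them dark.
9. Test any cleanup by reading beads before and after it, since evidence on these losses is limited. Vesicle marker staining helps identify what was lost. Percent-positive beads do not scale linearly with recovery.

Purify when free cargo enters cells easily or the loaded dose must be known, using more material and confirming recovery. Cytochalasin-B-induced vesicles can simply be washed at 15,000 × g for 30 minutes.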